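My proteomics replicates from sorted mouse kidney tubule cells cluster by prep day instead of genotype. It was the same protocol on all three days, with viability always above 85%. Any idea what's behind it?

My best bet is variation in lysis and digestion, which small sorted samples magnify. Next come differences in sorting (gates, waiting time or BSA carryover), then LC-MS drift if you injected in prep order. Viability catches none of these.

Compare missed cleavages and peptide yields by day for preparation problems, albumin and tubule segment markers for sorting, and QC intensity against injection order for drift. Reinjecting a few samples in random order is the quickest test: if the clustering disappears, it was the instrument.

If each day included both genotypes, put day in your limma model and the data are probably usable. Otherwise, you may need new, balanced preps.

Next time, fix gates, timing and cell numbers, wash in protein-free PBS, freeze the pellets, then digest everything together and randomize injections.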